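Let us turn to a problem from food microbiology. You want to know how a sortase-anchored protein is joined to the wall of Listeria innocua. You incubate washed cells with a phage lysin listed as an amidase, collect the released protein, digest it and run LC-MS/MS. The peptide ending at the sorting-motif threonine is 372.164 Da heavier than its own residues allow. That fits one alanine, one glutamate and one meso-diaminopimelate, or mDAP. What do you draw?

Draw nothing until you have read the fragments. The word "amidase" suggests that L-Ala comes first, but annotations can mislead, and whole cells bring their own hydrolases. A tetrapeptide stripped of L-Ala weighs exactly what an untrimmed tripeptide does, so search for both. Losing 129.043 with alanine retained puts glutamate first, and losing 89.048 puts alanine last. Losing 71.037 and 200.080 instead puts alanine first. Demand several agreeing ions that the protein's residues cannot explain. Trimming occurs when CD27L digests intact C. difficile, but for your Listeria, the spectra must decide.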